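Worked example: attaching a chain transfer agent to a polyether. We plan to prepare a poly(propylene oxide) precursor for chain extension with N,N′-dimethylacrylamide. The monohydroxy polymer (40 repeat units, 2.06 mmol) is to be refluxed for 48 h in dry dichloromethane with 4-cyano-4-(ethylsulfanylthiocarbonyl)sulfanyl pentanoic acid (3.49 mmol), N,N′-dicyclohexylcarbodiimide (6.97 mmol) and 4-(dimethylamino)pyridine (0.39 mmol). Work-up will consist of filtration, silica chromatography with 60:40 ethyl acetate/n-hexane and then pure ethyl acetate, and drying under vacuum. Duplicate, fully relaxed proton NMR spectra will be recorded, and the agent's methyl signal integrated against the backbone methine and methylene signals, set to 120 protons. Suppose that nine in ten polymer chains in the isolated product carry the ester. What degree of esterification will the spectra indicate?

Forty repeat units supply 120 methine and methylene protons, so 90% esterification gives a methyl integral of 2.7, against 3.0 for complete reaction. The agent's SCH2 signal overlaps the backbone and adds about 1.8 protons, while the methine next to the ester moves downfield and removes about 0.9. These changes, along with any alkoxy end-group protons, shift the reference by only 1 to 3%.

A larger potential error comes from the excess agent, about 1.6 mmol, since its methyl signal would count as ester. Each 0.1 mmol retained would add roughly five percentage points. However, carbodiimide is present at twice the amount of acid, so the excess should end up largely as small derivatives such as the N-acylurea, which the column should separate from the polyether. Free acid tends to be retained on silica, and dicyclohexylurea is mostly removed by filtration. Significant carryover of either urea would reveal itself through cyclohexyl signals, including those near the agent's methyl singlet at about 1.9 ppm.

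With full relaxation and this purification, the spectra should indicate about 90% esterification, within a few percentage points, in agreement with the true value.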